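A virologist naturally assumes that structural protein pelleted from filtered culture fluid represents virus-like particles. Yet a mutant that builds no recognisable particles can give a strong band, probably because clumped protein leaves the cells on membrane scraps that also sediment.

Similarly, the solid that calcium brings down from a mild seaweed extract gets weighed as alginate, although it includes other polysaccharides. Only analysis of its sugars reveals the alginate content. Both procedures collect more than their labels admit.

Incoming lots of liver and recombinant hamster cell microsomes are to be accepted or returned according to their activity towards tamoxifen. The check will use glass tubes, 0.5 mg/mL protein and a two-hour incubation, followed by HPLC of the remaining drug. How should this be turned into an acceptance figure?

Drug loss, like either pellet, is a mixture, and only part is metabolism. The rest can differ between preparations by tens of percentage points, even in glass at equal protein. The evidence is limited and the cause unknown. A control from another preparation could supply all of a dead lot's apparent activity, so never use one, even for provisional acceptance. Unlike the pellets, this total can be split by withholding a cofactor.

1. Incubate every lot with and without NADPH, in replicate, beside a microsome-free blank.
2. Measure parent at zero and two hours, extracting identically.
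3. For each lot, calculate 100 × (parent without NADPH − parent with NADPH) / starting parent.
4. If background or scatter rivals that figure, judge the lot by metabolite formation.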